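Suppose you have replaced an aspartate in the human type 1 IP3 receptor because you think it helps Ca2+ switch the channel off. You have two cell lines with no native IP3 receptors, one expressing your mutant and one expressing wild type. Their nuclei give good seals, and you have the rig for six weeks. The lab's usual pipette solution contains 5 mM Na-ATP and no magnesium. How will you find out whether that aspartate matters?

Your most important decision is how much ATP to use. Free ATP tunes this receptor's Ca2+ sensitivity, with an EC50 near 150 micromolar. Cells contain millimolar ATP, but most is bound to magnesium. Your usual solution is therefore saturating, and in it a mutant with a real defect can close just like wild type. Trying another IP3 concentration won't rescue the comparison.

So begin with 100 micromolar Na-ATP and 1 micromolar IP3, still without magnesium. You will lose little peak activity, but expect the curve to move to the right. Test 0.05, 0.2, 1, 10, 30, 100 and 300 micromolar free Ca2+. If you stop at ten, you may still be on the peak. Find where wild type declines, going higher if necessary, and spend most of your patches there.

Next, run 5 millimolar ATP as your second condition, to learn whether the effect depends on ATP. Confirm any difference at 10 micromolar IP3. Because ATP binds Ca2+, recalculate and measure free Ca2+ for each recipe. The low-ATP solution buffers poorly, so give it a suitable chelator.

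Now fit open probability, taking each limb separately: Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). The A terms are the plateaus, K is the midpoint and p is the slope. You are looking for unchanged activation with higher Po on the way down.

Finally, make sure your mutant stays shut without IP3, and examine intact cells with matched expression. Weaker inhibition can show up as greater agonist sensitivity, spontaneous puffs and slower puff decay. If the cells differ and the patches don't, question your pipette solution first.

The evidence for this masking is thin, covering one site in human type 1 homotetramers, and its mechanism is unsettled. Your two ATP conditions will test it for your aspartate. For another subtype, measure its ATP EC50 and work near that.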